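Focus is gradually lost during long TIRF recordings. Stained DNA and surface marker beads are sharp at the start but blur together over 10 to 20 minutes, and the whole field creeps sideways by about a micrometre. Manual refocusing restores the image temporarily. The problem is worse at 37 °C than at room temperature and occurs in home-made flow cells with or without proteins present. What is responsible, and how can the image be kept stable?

This is almost certainly thermal drift between the sample and the objective. Beads and DNA blur together and recover on refocusing, so the whole surface is moving, and the worsening at 37 °C points to expansion of the objective, stage or holder. An unheated oil objective also draws heat from the coverslip.

Warm the microscope for at least one to two hours, or leave an enclosure on overnight, and heat the objective as well as the sample. Allow each mounted flow cell 15 minutes to settle in contact with the oil. Prewarm and degas buffers, use immersion oil intended for 37 °C, and shield the stage from air conditioning.

The next candidate is movement of the flow cell itself, since tape softens when warm and tubing can pull on it. Seal the edges with fully cured epoxy, clamp the cell evenly in a rigid holder, and secure the tubing to the stage with a slack loop. Pressure can also flex the coverslip, which a narrower channel or slower flow will reduce.

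To separate these, track beads dried onto a plain, firmly mounted coverslip for 20 minutes at 37 °C. Drift that fades with time indicates thermal settling, while oscillation suggests a cycling heater or air conditioner. If that sample is stable, try the flow cell alone, then with tubing, then with flow, and see which introduces movement. Steady drift on the plain coverslip after full warm-up calls for checking the stage and focus drive for slip.

Use a hardware focus lock if you have one. Otherwise, run software autofocus on the beads every 30 to 60 seconds at low laser power to spare the stained DNA. Neither corrects sideways creep, so keep at least three beads in view and subtract their average displacement afterwards. Do this before measuring rates, because a micrometre of drift corresponds to about 3 kb of stretched DNA.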